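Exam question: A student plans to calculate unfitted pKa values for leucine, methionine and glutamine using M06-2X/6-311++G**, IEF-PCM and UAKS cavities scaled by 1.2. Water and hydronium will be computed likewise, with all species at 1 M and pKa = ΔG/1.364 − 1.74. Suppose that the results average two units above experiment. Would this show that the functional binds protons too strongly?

Model answer: An excess of this size suggests a forgotten water concentration term, but the −1.74 already supplies it.

The inference blames one approximation when a second, the edge drawn around each molecule, also acts unevenly on reactants and products. Whatever a model does about material lying beyond its edge will matter most for the species that spread furthest. The resulting error can recur in every similar reaction and look like a fault elsewhere.

In this case the edge is the cavity surface, and the spreading species are chiefly anions and zwitterions. IEF-PCM with these cavities is known to overestimate amino acid pKa values, probably owing to how it handles their outlying charge. The result would therefore not convict M06-2X, and the student might abandon a serviceable functional.

The student should keep the functional and the moderate basis, and change to D-PCM with explicit escaped-charge compensation. In Gaussian 09 this means `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`, applied to water and hydronium too. The root-mean-square error should fall by around half a unit to one unit, apparently because an upward bias is removed. That improvement depends on the compensation, so each output must be checked for it.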